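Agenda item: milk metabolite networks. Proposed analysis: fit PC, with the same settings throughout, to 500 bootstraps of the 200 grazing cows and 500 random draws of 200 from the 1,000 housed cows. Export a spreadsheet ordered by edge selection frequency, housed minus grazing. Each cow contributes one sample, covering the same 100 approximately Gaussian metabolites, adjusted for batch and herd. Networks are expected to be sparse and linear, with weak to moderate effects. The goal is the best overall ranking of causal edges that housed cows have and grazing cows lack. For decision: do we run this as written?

Cutting the housed cows to 200 has an obvious appeal. PC finds more edges with more data, so a weak edge shared by both groups could look specific to housing simply because that group is larger. Matching sizes would matter if you were comparing network density. Your goal, though, is the best overall ranking, and that depends on recognizing real housed edges among 4,950 possible pairs.

Consider a partial correlation of 0.15. Its expected test statistic is about 2.1 with 200 cows and 4.7 with 1,000. Because PC deletes an edge as soon as one conditional test fails to reject independence, that edge will often vanish at 200 and usually survive at 1,000. Averaging 500 small fits recovers some information, but each fit still conditions and orients using a poorly recovered graph. With weak to moderate effects, many of the edges you want would receive low, easily confused scores.

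What does that sacrifice buy? It pulls shared weak edges toward zero, but it pulls down weak housed-only edges too, and it adds no information about what grazing cows lack. With the full data, both kinds can be established in housed cows, and the shared ones should still tend to rank lower because they appear more often in grazing fits. The proposed matching is also less even than it looks, since bootstrapping 200 from 200 adds resampling noise to an already noisy sample, producing more spurious selections than drawing 200 from 1,000.

I see little else to change. One sample per cow avoids repeated measures, batch and herd are adjusted for, and sparse, linear, roughly Gaussian relationships suit PC, subject to its usual assumption of no hidden confounding.

I would amend the housed arm to 500 bootstraps of all 1,000 cows, keep the 500 grazing bootstraps of 200, and rank by the same difference. That is likely to give the better overall ordering. Some weak shared edges may still rank high, so label the entries as candidates whose absence in grazing cows is unconfirmed.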